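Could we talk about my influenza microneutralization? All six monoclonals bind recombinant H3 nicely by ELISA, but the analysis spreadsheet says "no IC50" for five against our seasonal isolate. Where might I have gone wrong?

You may have done nothing wrong. Many antibodies that bind recombinant H3 don't neutralize, because they recognize epitopes exposed on coated protein but hidden on virions. If the ELISA antigen came from a different strain, antigenic drift is another strong candidate.

Look at the raw curves first, since "no IC50" can also mean a failed fit. Flat curves near zero mean no detectable neutralization. Curves rising at the highest concentration need more antibody, so repeat from 100 µg/mL in threefold steps. Complete inhibition throughout means you need to dilute further, and curves crossing 50% call for checking the formula and normalization.

The sixth antibody suggests the assay works, but excess virus could hide weak activity. Include a reference serum and confirm by back-titration that you added about 100 TCID50 per well. Keep antibody in the medium throughout, since stem antibodies and those blocking release can be underestimated otherwise.

The most useful next test is staining unpermeabilized cells infected with your isolate. No binding points to strain mismatch or a hidden epitope, and testing a virus matched to the ELISA antigen helps separate those. If they bind but still don't neutralize, report the IC50 as greater than your highest concentration and consider an ADCC reporter assay, as they may work through Fc functions.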